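Metabolite annotation software infers a molecule's mass from several related ions. On some instruments, a default intensity threshold admits the main ion but removes its weaker relatives. The compound appears to have been detected properly, although the evidence needed to assign its mass is gone.

Pocket-finding software scores protein cavities by how many clusters of simulated probes they attract. The pass mark for soluble proteins excludes many real regulatory pockets in membrane receptors, probably because probes are drawn elsewhere or spread over neighbouring spots. Each threshold preserves the prominent cases and hides the rest.

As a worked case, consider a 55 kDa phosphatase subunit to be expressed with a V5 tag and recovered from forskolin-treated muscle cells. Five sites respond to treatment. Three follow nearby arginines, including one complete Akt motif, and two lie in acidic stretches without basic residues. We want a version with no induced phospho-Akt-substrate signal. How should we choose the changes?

Demanding a complete motif would act as the threshold, retaining one site and hiding two plausible contributors. The resulting mutant would probably be labelled signal-free too soon.

Antibodies of this class can recognise PKA-type sites with no −5 arginine, so expect to need more than one substitution. Begin with all three basic sites, mutating them singly and in combination. Compare each construct with wild type, with and without forskolin, after normalising to recovered subunit. Accept a mutant only when its induction reaches background and it still functions.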